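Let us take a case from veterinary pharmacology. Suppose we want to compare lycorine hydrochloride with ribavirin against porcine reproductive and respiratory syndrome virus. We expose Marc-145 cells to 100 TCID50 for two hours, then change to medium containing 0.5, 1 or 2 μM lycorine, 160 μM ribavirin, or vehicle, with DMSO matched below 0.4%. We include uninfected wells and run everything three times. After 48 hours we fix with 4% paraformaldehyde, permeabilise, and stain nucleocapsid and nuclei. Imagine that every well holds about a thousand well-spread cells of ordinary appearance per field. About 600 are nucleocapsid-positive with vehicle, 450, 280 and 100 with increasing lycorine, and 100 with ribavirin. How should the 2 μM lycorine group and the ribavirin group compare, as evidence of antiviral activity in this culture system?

The first thing I would check is whether lycorine simply leaves fewer cells to infect, since it can inhibit protein synthesis and become cytotoxic. To explain a fall from 600 positive cells to 100, cell loss would have to be substantial. Yet every well has about a thousand well-spread cells per field, so it is the infected fraction that has fallen.

A subtler possibility is that reduced translation dims the nucleocapsid signal in cells that are still infected. That could contribute, but a general shutdown severe enough to hide five-sixths of them for 48 hours would probably affect cell number or appearance too. More selective suppression of viral protein production would itself be antiviral activity, even if it acted through a host target.

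I would therefore treat the two groups as comparable evidence of antiviral activity in this system. Both reduce nucleocapsid-positive cells from about 60% to 10%, an inhibition of roughly 83%, without evident toxicity, and lycorine's graded response supports that reading. Lycorine achieves this at one-eightieth of the ribavirin concentration tested, although a formal potency ratio would need a ribavirin dose series.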